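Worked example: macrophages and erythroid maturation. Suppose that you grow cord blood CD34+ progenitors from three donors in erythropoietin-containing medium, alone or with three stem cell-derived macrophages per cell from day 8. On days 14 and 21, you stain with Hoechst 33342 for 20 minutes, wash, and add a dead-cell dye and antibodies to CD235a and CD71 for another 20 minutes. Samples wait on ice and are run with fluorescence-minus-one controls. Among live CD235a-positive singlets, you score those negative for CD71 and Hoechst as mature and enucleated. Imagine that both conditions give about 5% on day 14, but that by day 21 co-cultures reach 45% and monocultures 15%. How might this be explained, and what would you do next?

I first wonder whether Hoechst-negative really means enucleated. Erythroid cells express ABCG2, which can export Hoechst during the dye-free antibody incubation if it is warm. But ice largely stops pumping, DNA-bound dye leaves slowly, and most nucleated erythroblasts retain CD71. To erase this difference, roughly 30% of co-cultured cells would have to be falsely double-negative, with no such excess on day 14. That seems unlikely.

The other reagents could skew what I count. Anti-CD235a can agglutinate red cells, removing them from the singlet gate, and a DNA-binding viability dye misses anucleate ghosts. Both conditions share this handling, however, and clumping or debris sufficient for a threefold difference should be obvious in scatter.

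Macrophages could also eat or retain nucleated cells, shrinking my denominator. Moving from 15% to 45% that way requires losing nearly 80% of the other erythroid cells, so I doubt it dominates.

My reading is that macrophages promote late maturation and enucleation, or survival of the resulting cells, through contact or secreted factors. Next I would take absolute counts, confirm morphology on cytospins of the sorted gate, and compare direct co-culture with transwells and conditioned medium.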